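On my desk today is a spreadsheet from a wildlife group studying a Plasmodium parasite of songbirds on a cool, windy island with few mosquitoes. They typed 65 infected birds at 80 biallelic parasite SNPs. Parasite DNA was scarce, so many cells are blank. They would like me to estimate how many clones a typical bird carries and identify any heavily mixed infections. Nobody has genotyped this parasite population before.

The natural first attempt is one categorical run of THE REAL McCOIL with a roomy maxCOI, since nobody knows the maximum. Yet when infections are mostly single, a roomy cap can make a wholly homozygous sample look heavily mixed, particularly if it has many blanks or minor-allele calls. I could end up highlighting exactly the wrong birds.

Independent local typing would normally set my cap. Without it, I will run caps of 3, 5, 10 and 20, trying different M0 values within each, and report them all.

Beside each bird's estimates I will put its fractions of missing, heterozygous and homozygous minor-allele calls. With allele frequency p, m unrelated clones should give heterozygosity near 1 − p^m − (1 − p)^m, averaged over called loci. A count that climbs without heterozygous calls is an artifact, whereas one backed by abundant heterozygosity deserves the higher cap.

I know this behaviour only from simulations of human malaria, so I will also request microsatellite typing to establish a realistic limit for the island.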